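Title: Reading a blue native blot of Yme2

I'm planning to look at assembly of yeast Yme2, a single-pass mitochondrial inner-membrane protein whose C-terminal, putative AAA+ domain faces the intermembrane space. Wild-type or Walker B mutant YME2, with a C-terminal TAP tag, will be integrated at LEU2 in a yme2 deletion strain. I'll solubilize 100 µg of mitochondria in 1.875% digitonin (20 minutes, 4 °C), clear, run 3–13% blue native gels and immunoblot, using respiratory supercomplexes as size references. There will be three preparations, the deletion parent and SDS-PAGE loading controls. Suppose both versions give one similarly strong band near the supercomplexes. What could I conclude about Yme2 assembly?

Let's follow one Yme2 molecule. It is made as the cell's only version, enters the inner membrane and meets its partners there. A mutant subunit therefore has no wild-type Yme2 to carry it into a complex. Then we isolate the mitochondria, and the intermembrane space loses its free nucleotides. Our molecule spends twenty cold minutes in digitonin, goes through a spin, and travels for hours in Coomassie dye.

Is it still in the state we care about? Its ATP has largely gone, so an assembly that needed continuous nucleotide binding could fall apart, and we could miss a difference confined to the ATPase cycle. But we are supposing that a strong, discrete, large complex survives in both strains. Cold digitonin is gentle, and dilution favours dissociation, so it is unlikely that unassembled mutant protein would build a matching complex during extraction. Nonspecific aggregation would more probably give a smear or material stuck in the well.

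Our molecule also carries a TAP tag throughout. The tag could affect function, but it is identical in both versions and is not expected to drive oligomerization. The deletion parent tells us the band is specific, and SDS-PAGE tells us whether similar band strength reflects similar amounts of protein.

With those controls in order, we conclude that tagged Yme2 forms a large, digitonin-stable complex, roughly in the megadalton range, and that this Walker B mutation does not detectably change its formation, abundance or apparent size. That fits a motif whose usual job is hydrolysing ATP. The band does not establish subunit number or ATPase activity, and running near the supercomplexes does not mean that Yme2 binds them.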